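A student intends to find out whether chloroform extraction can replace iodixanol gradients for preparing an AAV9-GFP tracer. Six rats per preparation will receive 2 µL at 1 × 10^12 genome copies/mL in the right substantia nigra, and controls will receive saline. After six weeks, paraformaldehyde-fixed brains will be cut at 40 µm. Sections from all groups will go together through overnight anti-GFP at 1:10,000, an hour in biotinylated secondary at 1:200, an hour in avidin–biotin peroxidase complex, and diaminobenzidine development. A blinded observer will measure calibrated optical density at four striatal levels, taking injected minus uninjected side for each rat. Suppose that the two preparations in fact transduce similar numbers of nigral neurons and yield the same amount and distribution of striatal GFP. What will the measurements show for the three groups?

Striatal densitometry is best established for markers such as tyrosine hydroxylase, where a dense, fairly even mesh of fine axons makes average darkness a useful measure of innervation. It relies on the antigen reaching those axons, surviving fixation and staining within a usable range. GFP suits this well. It is soluble, fills nigrostriatal axons well within six weeks, and remains detectable after paraformaldehyde fixation.

Unlike an endogenous marker, though, GFP can be expressed at very high levels, and avidin–biotin amplification with diaminobenzidine is not linear. Could that distort the comparison? To create a difference, the amplification would have to act differently in the two groups. Here the same protein is present in the same amount and distribution, and the sections are processed together. The stain cannot tell how the vector was purified, so equal inputs will give equal outputs even on a curved response. Saturation could hide a real difference, but there is none to hide under your supposition.

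The subtraction also relies on the opposite striatum being a fair blank. The nigrostriatal projection is overwhelmingly ipsilateral, with only a few percent of fibres crossing, so little true signal will be subtracted, and equally for both preparations. Endogenous biotin, peroxidase and nonspecific staining should be similar on both sides and largely cancel. The saline group will reveal any asymmetry from surgery, which should be slight this far from the nigral injection.

You should see clearly positive injected-minus-uninjected optical densities of similar size in the chloroform and iodixanol groups, with similar profiles across the four levels, while the saline values sit near zero. Provided development stops short of saturation, that supports chloroform extraction as a replacement for this tracing purpose, although the densities should not be read as proportional amounts of GFP.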